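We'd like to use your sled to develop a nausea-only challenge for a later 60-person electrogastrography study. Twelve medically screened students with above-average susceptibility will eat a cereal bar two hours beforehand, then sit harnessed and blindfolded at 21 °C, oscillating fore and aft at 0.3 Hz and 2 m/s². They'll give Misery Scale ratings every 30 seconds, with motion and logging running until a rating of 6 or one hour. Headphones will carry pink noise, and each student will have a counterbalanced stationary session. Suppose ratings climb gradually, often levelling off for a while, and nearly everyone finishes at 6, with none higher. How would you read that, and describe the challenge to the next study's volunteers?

Slow fore-and-aft oscillation without vision is a plausible way to provoke motion sickness. Hunger, warmth and sled noise could contribute, but the standard snack, controlled temperature and pink noise limit those influences. The stationary session should reveal discomfort caused simply by sitting harnessed and blindfolded.

The absence of ratings above 6 is harder to interpret. On the Misery Scale, 6 is slight nausea, 9 is retching and 10 is vomiting. Because both motion and logging end at 6, the procedure largely guarantees that nothing higher appears. Someone who recovers immediately and someone who vomits a minute later could leave identical records. Finishing at 6 shows that the stimulus reaches nausea, but says little about where symptoms peak.

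The gradual climb and plateaus might seem reassuring, yet they all occur below 6, where the scale describes symptoms other than nausea. Its steps need not be equally spaced, and sickness can accelerate once nausea begins. Stopping usually helps, but symptoms can keep building briefly, especially as the blindfold comes off and the person moves. Even with complete observation, no vomiting among twelve people would remain compatible with a true risk of roughly one in five. A study of sixty offers more chances for it, particularly if motion continues to obtain a longer gastric recording.

The supported reading is that the sled brings most susceptible students to slight nausea, while the risk of vomiting remains unmeasured. That limitation is certain, although escalation may prove uncommon. Keep the motion cutoff, but continue ratings and record retching or vomiting until recovery, including after dismounting. Also replace the nausea-only description with wording such as: "This motion is intended to make you feel nauseated. It will stop when you first report nausea, or whenever you ask, but symptoms may persist or worsen afterwards, and you may retch or vomit."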